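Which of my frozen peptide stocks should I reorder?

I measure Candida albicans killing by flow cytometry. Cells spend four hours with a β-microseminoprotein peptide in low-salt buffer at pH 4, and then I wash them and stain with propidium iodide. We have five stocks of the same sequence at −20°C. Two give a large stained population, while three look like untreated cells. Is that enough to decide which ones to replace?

Most people would rerun the three weak stocks against buffer and replace any that failed again. That can waste good peptide. Calcium binds these peptides and blocks killing, and traces probably explain why stored stocks can look dead even at pH 4. Leaving calcium out of the buffer does not remove what is bound, whichever instrument counts the cells. EDTA can restore activity, so proceed as follows.

1. Dispense about 10,000 cells per well in your acidic buffer, keeping volume and pH equal throughout.
2. Prepare replicate wells of buffer, 25 µM EDTA, 25 µM peptide, and peptide premixed with EDTA at 25 µM each. The premix is the deciding condition. All stocks can share the first two.
3. Include fresh peptide of the same sequence with EDTA to confirm the assay and set your pass mark.
4. Incubate for four hours at 37°C, then wash and stain. Plate some samples to check that staining tracks loss of viability.
5. Calculate percent killing as 100 × (1 − treated live fraction / control live fraction). Pair peptide alone with buffer and the premix with EDTA alone, because the chelator can itself inhibit fungi.
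6. Check any rescue by adding 0.5 mM calcium chloride to one premix and 0.5 mM magnesium chloride to another. Only calcium should abolish killing.
7. Retry failures with 50 µM EDTA and a matching control.

Keep stocks that pass either way, and label those that need EDTA. Replace those that repeatedly fail with it while the reference kills and EDTA alone does not. If later work must be free of chelator, go by the peptide-only wells.

Recovery after storage has been described only qualitatively, and EDTA cannot mend degraded peptide, so use your reference to see how much activity returns.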